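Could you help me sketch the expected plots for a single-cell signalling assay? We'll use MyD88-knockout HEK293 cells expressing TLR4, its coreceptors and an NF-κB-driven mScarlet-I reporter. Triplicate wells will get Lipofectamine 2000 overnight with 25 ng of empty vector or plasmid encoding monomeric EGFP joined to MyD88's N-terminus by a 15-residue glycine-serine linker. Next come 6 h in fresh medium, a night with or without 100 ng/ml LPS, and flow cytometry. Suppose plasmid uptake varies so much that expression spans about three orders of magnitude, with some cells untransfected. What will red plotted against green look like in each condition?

Let's put log green on the horizontal axis as MyD88 dose, and log red on the vertical as accumulated NF-κB output. MyD88 signals by assembling into oligomers. At low concentration it needs activated TLR4 to nucleate them, while at high concentration it assembles by itself. Across a thousandfold range, we should see both behaviours.

Could the tag distort that? We have EGFP beside the death domain, but it is monomeric and on a flexible linker, so forced clustering or a complete block is unlikely. A modest effect would just move our thresholds.

Could cells respond without MyD88? TLR4 can signal through TRIF, and activated neighbours can release cytokines, but both routes would need to be strong to erase the pattern, and they are generally weak in HEK293 cells. Our empty-vector wells and green-negative cells will show their size. We should also remember that a little functional MyD88 can be below the green detection limit, so a few apparently negative cells may respond.

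For empty vector, then, we draw one cloud at the lower left, essentially the same with or without LPS. For EGFP-MyD88 without LPS, we keep that untransfected cloud, extend it rightwards at baseline red through the low expressers, and then turn it steeply upwards at a threshold, reaching a high red plateau in bright cells.

With LPS, truly untransfected cells stay low, but the rise begins at much lower green, so dim cells that were silent now turn red. Near either threshold we may see separate on and off populations, with the responding fraction growing with expression. At high green, the two plots converge because those cells are already signalling. The gap between the curves at low green is our window for measuring LPS-dependent signalling.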